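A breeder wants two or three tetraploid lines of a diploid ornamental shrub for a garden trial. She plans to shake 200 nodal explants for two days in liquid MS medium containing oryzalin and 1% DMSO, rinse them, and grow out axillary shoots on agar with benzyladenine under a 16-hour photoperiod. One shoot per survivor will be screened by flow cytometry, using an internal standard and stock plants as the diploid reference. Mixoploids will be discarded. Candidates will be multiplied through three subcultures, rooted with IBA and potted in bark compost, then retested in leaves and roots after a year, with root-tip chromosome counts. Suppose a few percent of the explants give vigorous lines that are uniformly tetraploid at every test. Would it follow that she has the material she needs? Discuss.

Inside each axillary bud, oryzalin reaches cells at different stages of division. Those entering mitosis during the two days may lose their spindles and double their chromosomes, while resting or sheltered cells remain diploid. The emerging shoot can therefore be a mosaic, and the main danger is that hidden diploid cells later take over an apparently tetraploid line.

Such cells would have considerable difficulty escaping this scheme. They must first go undetected by flow cytometry, then persist through three rounds of shoot multiplication and a year of growth without showing up on retesting. Adventitious roots usually arise from inner tissues, so root counts alone could miss a diploid outer layer. Leaves, however, contain descendants of all the meristem layers, and they are tested too. Agreement between both organs after so much growth makes a persistent chimera unlikely.

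Diploid cells that have replicated their DNA could also mimic tetraploid nuclei. Diploid tissue would nevertheless retain its lower peak, which the internal standard and stock plants would locate, and chromosome counts provide a direct check. Another concern is that oryzalin injury or benzyladenine carryover could leave plants stunted or unusually branched. Those effects generally fade after rooting and a year in compost, and these lines are stated to be vigorous. Any lasting variation from culture, along with flower quality and hardiness, is something the garden trial exists to assess.

The low yield is no obstacle either. A few percent of 200 explants is roughly four to ten lines, and taking one shoot per survivor means that each represents a separate doubling event. Discarding mixoploids may waste some recoverable tetraploids, but she needs only two or three lines and has already multiplied her candidates.

On the stated results, it is very likely that she has the material she needs, with only a small residual risk of undetected diploid tissue. She should go ahead as planned and take two or three of the lines into the garden trial.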